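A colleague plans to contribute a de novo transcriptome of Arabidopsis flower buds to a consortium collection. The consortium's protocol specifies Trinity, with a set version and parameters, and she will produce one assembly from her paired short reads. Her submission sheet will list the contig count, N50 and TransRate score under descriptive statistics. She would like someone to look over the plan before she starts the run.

The plan is sound, and one score is enough for this sheet.

A lone TransRate score deserves a second look when it is being used to select among assemblies. With short reads from model plants and animals, TransRate rates lean assemblies well even when they are fragmented, and RSEM-EVAL rates complete ones well even when they are heavily duplicated. Averaged out, they put assemblers in almost contrary orders, so whoever picks the score has largely picked the result. Laboratories differ in what they find, and anyone facing that selection should check their candidates under both scores, then weigh disagreements by full-length recovery and redundancy.

Here the protocol fixes the assembler and its parameters, and there will be just one assembly. She will submit the same sequences whichever score appears beside them. There is no ranking for a second score to overturn, and an RSEM-EVAL value would say little without another assembly of the same reads to compare it with.

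She can proceed in the ordinary way.

1. She should prepare the reads and run Trinity exactly as the protocol specifies, so that her contribution is made like the others.

2. She should run TransRate on the assembly with the paired reads that went into it, because the score describes how well those reads support those contigs.

3. She should take the contig count and N50 from the same file that she scores and submits, so that all three figures describe one object.

4. She should record the software versions, read processing and minimum contig length, so that someone else can reproduce the numbers.

5. She should enter the value as the TransRate assembly score. It describes this assembly and makes no claim that Trinity outperforms other programs.

I recommend approving the plan as written and starting the run.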